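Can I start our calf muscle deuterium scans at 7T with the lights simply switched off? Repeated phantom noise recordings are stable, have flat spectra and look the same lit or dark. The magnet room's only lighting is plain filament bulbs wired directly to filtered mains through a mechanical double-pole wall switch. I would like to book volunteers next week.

Your filament bulbs have no drivers, and that double-pole switch disconnects their supply. Dark lighting can add deuterium noise when a control leaves its electronics energised. In such rooms, a lit-versus-dark comparison misses the shared interference, and you need a reference with the breaker off. In yours, nothing in the lighting remains powered, so opening the breaker would remove nothing further. Go ahead and book your volunteers. Use the wall switch, close the RF door, make sure you can monitor each person, and keep the same room state for prescans and calibration.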